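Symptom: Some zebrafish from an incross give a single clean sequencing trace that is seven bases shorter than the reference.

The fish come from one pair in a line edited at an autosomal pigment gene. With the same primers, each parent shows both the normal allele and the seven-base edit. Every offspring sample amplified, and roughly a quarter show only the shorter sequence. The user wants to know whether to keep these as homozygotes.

Action: Score them as homozygotes and keep them. A single trace can give a false homozygous call when a parent passes on a larger deletion that removes a primer site, leaving only the other chromosome to be read. Here each parent displays two distinguishable alleles, so all four parental copies amplify and there is no unseen allele to inherit. A copy-number assay is unnecessary for this cross. Align the traces to confirm the expected edit, record the genotypes, and retain wild-type siblings as controls.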